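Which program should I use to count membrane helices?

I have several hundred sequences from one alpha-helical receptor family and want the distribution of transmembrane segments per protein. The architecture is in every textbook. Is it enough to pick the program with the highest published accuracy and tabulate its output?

That table could show a whole class of unusual receptors that is really one error repeated. Published accuracies average over dissimilar proteins. Within a family, even profile-based programs can lose tens of points on a textbook architecture.

Strip signal peptides, then compare several programs against trusted members of each sizeable subfamily. Prefer curated counts, or combine the predictions in a consensus dominated by experimental topology from close homologs. Look at the exceptions manually.

The evidence is limited to GPCRs and varies by lab, sometimes reversing rankings, so check with your own sequences and settings.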